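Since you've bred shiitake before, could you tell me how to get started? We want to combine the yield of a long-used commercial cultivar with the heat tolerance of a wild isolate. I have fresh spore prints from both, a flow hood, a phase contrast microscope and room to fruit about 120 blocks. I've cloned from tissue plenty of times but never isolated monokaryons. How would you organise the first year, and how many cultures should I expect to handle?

I haven't bred it myself, but I'd aim for about 40 monokaryons, 80 pairings and 28 fruited hybrids, so roughly 200 cultures including rejects.

1. In months one and two, plate tenfold spore dilutions on malt extract agar at 25°C. Pick about 40 isolated germlings per parent over one to two weeks, including slower ones. Keep 20 each that lack clamp connections at 400×, and store slants.
2. In month three, pair each cultivar monokaryon with four wild ones, about 1 cm apart. Unrelated parents usually have different mating alleles, so most pairings should work. Subculture from the junction and confirm clamps.
3. In month four, compare hybrids and parents at 25°C and about 32°C, adjusting until the parents clearly differ. Keep 28 from varied pairings.
4. In months five to eleven, fruit those and both parents on four randomised blocks each, allowing three to four months for colonisation and browning. Record yield per dry substrate weight, timing and quality over two flushes. Run the trial at your target summer temperature, because heat-tolerant mycelium doesn't guarantee warm fruiting.
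5. In month twelve, choose the best three to five for a larger trial.

Take spore prints from the winners, since the best combination may need a second generation. If one parent's spores germinate poorly, pair its dikaryon directly with the other's monokaryons and subculture newly clamped growth from the monokaryon's far edge.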